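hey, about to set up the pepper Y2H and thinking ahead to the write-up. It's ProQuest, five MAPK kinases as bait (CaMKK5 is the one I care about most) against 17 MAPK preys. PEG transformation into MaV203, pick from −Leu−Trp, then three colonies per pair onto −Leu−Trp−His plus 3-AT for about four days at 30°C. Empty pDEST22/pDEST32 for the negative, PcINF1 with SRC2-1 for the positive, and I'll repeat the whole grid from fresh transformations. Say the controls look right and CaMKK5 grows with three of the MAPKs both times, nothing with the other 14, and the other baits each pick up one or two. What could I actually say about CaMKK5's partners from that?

You could say that CaMKK5 interacts reproducibly and selectively with three of the 17 MAPKs in yeast two-hybrid, making those three its candidate partners in pepper.

The thing I'd ask of any bait is whether it turns on HIS3 by itself, and the double empty-vector control doesn't test that. Your grid does, though. A self-activating CaMKK5 would grow with essentially every prey, whereas yours would fail with 14 on the same 3-AT, in both rounds. Those pairs carry the same bait and prey backbone, so they show that growth depends on which MAPK is present. Getting the same three from fresh transformations also makes stray colonies an implausible explanation, and the other baits' narrow patterns fit with selective pairing.

For the write-up, name the three, show the full grid and give the 3-AT concentration. Describe the other 14 as "no interaction detected," and keep the claim to interaction in yeast, since that's what the assay measures. Those three are the ones to take forward into plant interaction and phosphorylation assays.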